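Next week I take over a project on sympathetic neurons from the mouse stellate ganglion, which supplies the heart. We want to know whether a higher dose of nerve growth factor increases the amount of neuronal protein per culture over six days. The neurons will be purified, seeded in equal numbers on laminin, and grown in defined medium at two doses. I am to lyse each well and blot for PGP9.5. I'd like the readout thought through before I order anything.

A band on a blot is the sum of what every cell in the sample contributed, so its meaning depends on what goes into the tube. In mouse myocardium, nerves are a small part of the tissue and cardiomyocytes make most of the PGP9.5, or UCHL1. If I were lysing ventricle, I would need sections co-stained with a myocyte marker, and I'd look to visible fibers for any claim about nerves. Growing these neurons on myocytes would also raise the question of source.

My wells will hold purified neurons on laminin. They would normally supply the heart, but no muscle or other bulk tissue comes with them into the dish. The PGP9.5 will be neuronal, and a troponin co-stain would have nothing to sort out. The ordinary procedure will do.

1. I'll set up both doses from each of several independent preparations and check the cultures under phase contrast before harvest.
2. On day six, I'll rinse gently and lyse every well in the same volume, collecting neurites along with cell bodies.
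3. I'll run a dilution series to find the range in which signal is proportional to input.
4. I'll load the same fraction of each well, since the question is about amount per culture. Loading equal protein would cancel out an overall gain in material.
5. After transfer, I'll stain for total protein to check the membrane and see whether PGP9.5 moves with the rest of the protein.
6. I'll probe for PGP9.5, take an unsaturated image, and measure the band near 25 kDa with background subtracted.
7. I'll compare doses within each preparation, counting preparations as my replicates.

I'm ordering the antibody today and will read the band as neuronal PGP9.5 per culture.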